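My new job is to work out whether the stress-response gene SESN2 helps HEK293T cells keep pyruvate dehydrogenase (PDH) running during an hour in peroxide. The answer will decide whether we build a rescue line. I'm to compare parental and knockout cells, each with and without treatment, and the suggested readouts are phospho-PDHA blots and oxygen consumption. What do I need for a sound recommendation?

I could get the gene's role backwards. In these cells, peroxide can inhibit PDH by oxidizing its DLAT cysteines even while inhibitory phosphorylation drops and respiration climbs. Labs don't all agree, so I'll check ours. In all four groups, I'll pair the blot with pyruvate-dependent NADH formation in mitochondrial lysates, using 0.2 mM GNE-140 against lactate dehydrogenase. Each line gets compared with its own untreated control. If activity falls and phosphorylation doesn't rise, I'll test DLAT oxidation and decide about the rescue line from the activity data.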